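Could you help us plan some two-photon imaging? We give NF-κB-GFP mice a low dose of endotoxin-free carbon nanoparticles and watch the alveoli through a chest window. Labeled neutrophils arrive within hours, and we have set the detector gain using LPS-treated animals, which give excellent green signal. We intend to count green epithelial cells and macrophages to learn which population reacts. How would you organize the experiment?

Build it around a parallel qPCR cohort. Carbon can inflame lungs without any cell showing GFP by staining, and live imaging may share that weakness, although your microscope needs checking directly. LPS establishes only that you can see strong activation.

Purify type II cells and neutrophil-free macrophages around 12 hours, adding earlier macrophage samples. Use at least four preparations each for carbon, vehicle and LPS. Measure Cxcl1, Cxcl2, Cxcl5, Nfkbia and Nfkbiz against each population's vehicle baseline. Accept several reproducibly increased targets as a response, whether or not anything turns green.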